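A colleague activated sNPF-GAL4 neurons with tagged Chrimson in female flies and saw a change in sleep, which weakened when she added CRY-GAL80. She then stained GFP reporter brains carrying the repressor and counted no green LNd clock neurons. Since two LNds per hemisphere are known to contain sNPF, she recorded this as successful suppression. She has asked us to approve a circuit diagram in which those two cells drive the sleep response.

The diagram is premature, because it assumes that the driver labeled those LNds before the repressor was added. sNPF-GAL4 can reproduce only part of the peptide's distribution. Even with antibody-stained 40xUAS-mCD8::GFP, she should expect about zero labeled LNds or s-LNvs in females, and under 0.5 of each per hemisphere in males. Her LNds would probably look blank whether or not GAL80 worked.

These expectations rest on little data from a single line, so she needs her own baseline. She should stain females without GAL80 around ZT20, identify clock neurons by Timeless and PDF, and score GFP and the Chrimson tag in the respective crosses. Mushroom body signal will confirm the staining. She should separately test CRY-GAL80 against a driver that reliably labels the target LNds.

If baseline labeling is rare, she should look for other neurons targeted by both driver and repressor, since these could explain the weaker response. Undetectable Chrimson might still be functional, so LNds remain possible, but assigning them the effect requires a driver shown to reach them.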